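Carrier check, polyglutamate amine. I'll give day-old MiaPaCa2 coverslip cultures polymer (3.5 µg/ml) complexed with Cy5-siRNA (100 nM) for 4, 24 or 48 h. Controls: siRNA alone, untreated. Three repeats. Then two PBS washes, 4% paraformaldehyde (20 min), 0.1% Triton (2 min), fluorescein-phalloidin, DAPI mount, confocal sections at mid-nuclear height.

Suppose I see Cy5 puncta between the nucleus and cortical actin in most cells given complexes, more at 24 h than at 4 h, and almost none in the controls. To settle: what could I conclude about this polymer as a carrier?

Cationic complexes stick to membranes, so I'd first ask whether surface particles could be blurring into your section. A confocal slice is roughly a micrometre thick, which matters at thin cell margins. At mid-nuclear height, however, the cell is several micrometres deep, and cortical actin marks its boundary. Surface material might explain occasional puncta, but hardly puncta inside that boundary in most cells.

The other question is whether processing treats your comparison equally. Paraformaldehyde can anchor an amine-rich polymer and trap its cargo, whereas naked siRNA fixes poorly and may wash out after Triton. That could exaggerate the contrast. To explain it entirely, though, the cells would have to accumulate naked siRNA about as well as complexes, which is unlikely for a large polyanion at 100 nM. Redistribution of surface complexes during fixation is also a poor explanation for discrete cytoplasmic puncta that build up over hours, a pattern that fits endocytosis well.

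You could reasonably conclude that the polymer carries labelled siRNA into most MiaPaCa2 cells under these conditions, with more accumulated at 24 hours than at 4. The puncta are probably endosomes or lysosomes, and Cy5 reports the label whether or not the RNA remains intact. Establishing functional delivery to the cytosol would take target knockdown, compared with a non-targeting siRNA in the same polymer.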